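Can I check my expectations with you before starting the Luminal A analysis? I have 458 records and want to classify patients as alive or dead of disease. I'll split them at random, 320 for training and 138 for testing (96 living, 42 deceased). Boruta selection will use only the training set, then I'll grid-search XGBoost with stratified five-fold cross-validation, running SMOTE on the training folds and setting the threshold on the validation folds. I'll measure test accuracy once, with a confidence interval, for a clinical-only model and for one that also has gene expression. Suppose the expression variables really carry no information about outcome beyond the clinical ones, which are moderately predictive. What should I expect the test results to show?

The thing to follow is whether outcome information from your 138 test patients can reach the model. It cannot enter through Boruta, which sees only the 320 training records, or through SMOTE, which builds synthetic patients from training folds. Tuning and threshold selection also stay inside the training set, so the final test remains fair.

Chance associations do have somewhere to go. Boruta may keep genes that happen to track outcome in training, or that echo clinical variables. Because selection precedes cross-validation, the validation folds have helped choose those genes, and the expression model's cross-validated score may look better than it deserves. That advantage gets left behind at testing. What carries through is a little extra noise and perhaps a slightly worse threshold.

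At the last step, predictions collapse into accuracy, which can conceal missed deaths. Calling everyone alive scores 96 out of 138, or 69.6%. SMOTE and threshold tuning can counter that tendency, though tuning for accuracy itself may bring it back. Either way, both models face the same class balance, so it cannot give uninformative genes a real advantage. It mainly means you should read accuracy against 69.6% and report sensitivity and specificity alongside it.

You should expect about the same test accuracy from both models, with the expression model perhaps slightly worse. As a rough guide, moderately predictive clinical variables might give 70 to 77%, or somewhat less if your threshold favours detecting deaths. Each 95% interval will be roughly seven to eight percentage points either way and may well include the all-alive baseline. One patient is worth 0.7 points, so either model could lead by a few points through chance. Compare them on the same patients with McNemar's test or a paired bootstrap, and expect an interval for the difference that includes zero.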